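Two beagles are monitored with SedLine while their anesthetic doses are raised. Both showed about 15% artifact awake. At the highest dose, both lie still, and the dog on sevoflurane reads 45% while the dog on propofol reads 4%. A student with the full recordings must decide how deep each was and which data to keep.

**Should the sevoflurane stretch be discarded?** That number alone cannot justify it. SedLine sometimes flags heavy suppression, so deletion could erase the deepest period.

**Was the propofol dog lighter?** It may be just as suppressed. At peak suppression, artifact tends to average below awake values on propofol and isoflurane, but well above on sevoflurane. Evidence is scant and the reason unknown.

**What should the student examine?** She should compare each dog's raw trace, suppression ratio and muscle activity. Nearly flat EEG with relaxed muscles and acceptable impedance suggests suppression and belongs in the analysis.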